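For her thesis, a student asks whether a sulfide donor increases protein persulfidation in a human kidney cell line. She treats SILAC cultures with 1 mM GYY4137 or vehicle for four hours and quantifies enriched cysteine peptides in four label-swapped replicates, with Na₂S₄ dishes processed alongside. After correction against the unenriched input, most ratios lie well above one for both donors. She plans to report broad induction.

**Question 1. When should you doubt that a sulfide treatment will raise persulfidation?**

Doubt it when the treatment is a brief pulse of NaSH or Na₂S. Almost no sites may rise, although polysulfide or hours of slow release raises most in the same assay. The evidence is mixed, because these salts can increase total signal in other cells over 1 to 24 hours, and the cause of the difference is untested. Check any such pulse in your own cells against vehicle and polysulfide.

**Question 2. Does that doubt apply to her experiment?**

It does not. GYY4137 releases sulfide slowly, and she applied it for four hours. Her ratios measure change against vehicle, and her positive control responded. Broad induction is the right reading.

**Question 3. How should she finish?**

She should keep the input normalization and retain cysteine peptides quantified in at least three replicates. She can then list those rising at least 1.3-fold with p ≤ 0.05 in a one-sample t-test of log ratios, noting that detection favors abundant proteins.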